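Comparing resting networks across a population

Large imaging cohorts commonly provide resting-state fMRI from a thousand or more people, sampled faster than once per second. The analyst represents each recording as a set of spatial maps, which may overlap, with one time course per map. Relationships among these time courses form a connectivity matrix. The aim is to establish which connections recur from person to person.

The customary choice is about 25 modes, since fewer edges seem easier to estimate. However, each coarse mode merges temporally distinct signals, probably introducing spurious edges. At 100–150 modes, stochastic PROFUMO (sPROFUMO) represents both the broad networks and their overlapping subcomponents. Connectivity is then sparser and considerably more consistent across subjects, even for short acquisitions.

The analyst should therefore fit 25, 100 and 150 modes and first count the genuine, non-empty ones at group and subject level. Classic PROFUMO may retain only about 40. Recovery may require, besides the stochastic version, uniform smoothness, smoothing near 5 mm FWHM and no subject-level SVD reduction.

All valid modes enter a partial correlation matrix, with Tikhonov regularisation starting at 0.01. Consistency is the between-subject correlation of upper triangles after z = atanh(r). Because the group prior can raise this measure, it should be rechecked using time courses regressed without the prior. Cross-validated prediction of a separate trait determines the final dimensionality.

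The trend is not established for small samples, more than 150 modes, spatial ICA or hard parcellations.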